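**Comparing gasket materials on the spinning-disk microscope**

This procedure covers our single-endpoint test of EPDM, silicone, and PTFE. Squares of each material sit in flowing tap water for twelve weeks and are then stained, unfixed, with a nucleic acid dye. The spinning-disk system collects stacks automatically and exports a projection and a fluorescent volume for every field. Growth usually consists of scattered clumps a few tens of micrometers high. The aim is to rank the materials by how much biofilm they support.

1. **Set the staining conditions on the most heavily colonized material.** Increase time or concentration until clump interiors gain no more signal, and check sterile squares of each material for background. Conditions that suit small clumps may label only the skin of large ones, even when overall growth is thin and sparse.

2. **Cut every square in two before staining.** Image one piece and reserve the other. This pairing is the main safeguard, because materials with severalfold different cell loads can give similar fluorescent volumes. Extra imaging replicates only repeat the error.

3. **Open XZ and YZ views of the biggest clumps on every material.** The exported projections make shells look solid. The material with the largest clumps stands to lose the most volume and may look undeservedly clean.

4. **Compute foreground voxels × voxel volume ÷ imaged area.** Where centers are dark, label the result a lower bound. Fill the outlines slice by slice and record that result too. Keep both, as filling may count empty space.

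5. **Recover the biofilm from the reserved piece.** Sonicate for about three minutes in filtered, dechlorinated water, scrape, rinse, and combine the liquids. Dispersal exposes buried cells to the reagents.

6. **Measure cells and ATP.** Run flow cytometry with SYBR Green I alone for total cells and with propidium iodide added for intact cells. Take intracellular ATP as the total less that in a 0.1 µm filtrate. Scale each concentration by pooled volume ÷ sampled area. Use both assays, since aggregates, sonication injury, and extracellular DNA can skew counts.

7. **Rank by counts and ATP when hollow clumps accompany a disagreement.** Keep the images for describing structure. Fluorescent volume remains useful where clumps stain throughout.

8. **Check any remedy against your own counts.** Heavier staining and filling are unproven, and dark centers can also reflect attenuation or cavities. Apply no fixed conversion between materials, because cells and matrix can vary independently.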